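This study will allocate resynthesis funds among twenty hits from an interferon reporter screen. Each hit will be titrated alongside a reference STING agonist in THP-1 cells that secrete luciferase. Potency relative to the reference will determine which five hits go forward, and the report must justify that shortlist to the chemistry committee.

Each luminescence value reflects reporter built up since dosing, so each fitted EC50 describes a particular incubation length. Relative potency in these cells can move by tens of times within a day, enough that a shortlist could depend on the endpoint.

**Primary analysis.** We will obtain 8-hour and 24-hour curves in three independent runs, allowing dilution room for a 100-fold shift and requiring both plateaus. For every hit, we will calculate R = EC50_reference / EC50_hit and test the within-run change in log R.

**Follow-up.** Only hits with a changing R will receive a later reading and an exploratory onset comparison, using STING phosphorylation from 0.5 to 6 hours at their 24-hour EC80s.

**Wording.** Where the data support it, the report can say that a hit gained on the reference, that its phosphorylation peaked later, and that the delay plausibly contributed. Saying that the delay explains the entire gain, or reveals a distinct binding mode, would overreach.

**Selection.** We will fund hits that rank in the top five at both times, and hold any remaining places until the later reading is available.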